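When does "no difference" only describe the test? I've been reading that cells depleted of the export protein SEC23A deliver small amounts of cargo to their surface almost normally, probably because a related protein covers for it. The defect becomes clear under heavy traffic.

Likewise, some harmless Vibrio strains seem poor at taking up DNA when only the regulator TfoX is induced. Supplying a second regulator, QstR, which they probably lack in sufficient quantity, can improve them greatly. Each simple test omits the circumstance that brings a property out.

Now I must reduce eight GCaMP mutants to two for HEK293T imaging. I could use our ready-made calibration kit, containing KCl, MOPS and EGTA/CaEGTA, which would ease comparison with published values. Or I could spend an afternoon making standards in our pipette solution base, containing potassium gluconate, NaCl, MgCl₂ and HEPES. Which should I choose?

My equivalent of the heavy cargo or second regulator is magnesium, which cytosol has and the kit lacks. The match is loose, since omitting it flatters a sensor. What stays hidden is a mutant's ability to resist it, so I could throw away my best candidate as ordinary.

Millimolar Mg²⁺ binds calmodulin and can lift calcium-free fluorescence severalfold, leaving the maximum unchanged. One mutation can alter this so much that I can't count on the error cancelling.

I'll use the pipette base at pH 7.2, set to 1 mM free Mg²⁺ after chelation, alongside a batch without it. At equal protein concentrations, I'll measure saturated over calcium-free fluorescence and rank on the magnesium values. No mutant gets dropped until I've checked that ranking at 0.5 and 2 mM.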